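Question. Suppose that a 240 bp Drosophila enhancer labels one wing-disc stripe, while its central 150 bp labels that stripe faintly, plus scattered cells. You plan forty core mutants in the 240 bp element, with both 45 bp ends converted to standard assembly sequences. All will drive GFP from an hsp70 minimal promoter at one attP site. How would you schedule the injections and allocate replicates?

Model answer. Variation between insertion sites would usually dominate the replicate count, but the shared landing site takes care of that.

The schedule depends more on an untested inference: that material which can be cut away can also be rewritten. These operations leave different spacing and junctions, so a part that tolerates one need not tolerate the other.

Here the bare core is the only justification for changing the ends of all forty constructs, and it already behaves differently from its parent. If the new ends switched the element off, every mutant would be dark. We might call forty positions essential, and further replicates would only repeat the error.

A core that works alone can be silent between substituted flanks, so its activity does not establish that the flanks are dispensable. The evidence comes from one worm enhancer and the cause is unknown, which makes this a suspicion to test in flies.

I would therefore inject a pilot first: the intact enhancer, deletions of the left, right and both ends, and the three corresponding substitutions with the assembly sequences, all with an unmutated core. I would examine several independent, marker-positive lines of each, scoring the stripe and other cells separately, and retest any silent design with a second replacement sequence. The forty mutants should follow only if the doubly substituted element matches the intact one in strength and pattern. Otherwise, I would build them with native ends.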